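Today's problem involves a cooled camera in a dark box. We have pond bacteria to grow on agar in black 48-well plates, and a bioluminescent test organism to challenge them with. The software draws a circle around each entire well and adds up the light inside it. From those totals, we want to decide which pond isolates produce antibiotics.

Deliver the test organism in broth. That choice matters most because, in an agar overlay, poorly diffusing antibiotics can leave a bright ring of survivors. Your software includes that ring in the total, and a real producer looks inactive. Broth may give roughly tenfold less light, but accuracy is what you need.

Begin by growing the isolates for seven days at 30°C in high humidity, keeping an untouched replica. Subculture your overnight reporter 1:100 in LB at 37°C until its OD600 reaches 0.4. Adjust it to 5 × 10^7 CFU/mL, then dilute 1:100 in nutrient broth. The standard recipe puts 100 µL over 100 µL of agar, so scale both for these larger wells. Work in triplicate, including reporter-only wells, reporter-free blanks, known nonproducers and a known producer of a hydrophobic antibiotic.

Incubate humidified at 30°C, and photograph at 24 and 48 hours with fixed settings. Now comes the other essential rule. Neighbors can dim or brighten a reporter without making any antibiotic, so a hit must reach background, at or below the blank mean plus four blank standard deviations. Relaxing that cutoff mostly admits false positives.

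Next, calculate Z′ = 1 − 3(reporter SD + blank SD)/(reporter mean − blank mean), aiming above 0.5. Inspect the pictures for rings, and distrust inconsistent, borderline hits. Serially dilute the reporter to learn how many cells your camera can miss, because a dark well may still hold millions per milliliter.

Finally, recover hits from the replica and confirm them by inhibition zones, or by testing extracts in broth. Strong acidification, around pH 3, can also extinguish the light. This screen misses weak producers and cannot rank potency. Its validation is narrow, and the benefit of broth varies by reporter, so make sure your known strains sort correctly with this camera.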